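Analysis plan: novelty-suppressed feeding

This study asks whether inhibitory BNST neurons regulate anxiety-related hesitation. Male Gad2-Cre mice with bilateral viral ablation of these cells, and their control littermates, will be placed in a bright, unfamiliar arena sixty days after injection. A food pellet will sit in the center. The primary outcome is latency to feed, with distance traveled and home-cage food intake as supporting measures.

A quick comparison of latencies could label a seizing or postictal mouse as anxious. These lesions can cause epilepsy by day sixty, and informal observations suggest that new surroundings precipitate attacks, so normal feeding at home settles nothing.

Both groups will therefore undergo time-locked video-EEG at baseline, during transfer and throughout the assay. We will check stationary periods for discharges and subsequent suppression, report seizure incidence, and analyze latency with and without trials in which either precedes feeding. Persistent delays will be interpreted cautiously, since epilepsy may also affect behavior between seizures.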